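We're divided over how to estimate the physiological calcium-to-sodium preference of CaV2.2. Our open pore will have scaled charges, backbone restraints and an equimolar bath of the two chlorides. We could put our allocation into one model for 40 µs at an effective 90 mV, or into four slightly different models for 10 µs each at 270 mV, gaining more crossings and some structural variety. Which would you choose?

The second option pays for its extra events with a stronger drive, on the assumption that their proportions will survive. Wherever one competitor prevails by standing in another's path, that assumption is doubtful, since the added energy may dislodge it or open a way around. Replication cannot remove a bias that every replicate shares.

In a CaV filter, calcium stands in the path of sodium, which conducts well when left alone. At 270 mV that protection would probably weaken, although the molecular details are unresolved. All four models could agree on a low ratio, and their agreement would make the underestimate look convincing.

I would take the 90 mV option. Voltages commonly chosen to hurry a simulation can erase its divalent selectivity: for charge-scaled CaV1, going from 100 to 200 mV is enough to turn a preference of several tens into roughly none. I suspect its close relative behaves similarly, but that has to be tested.

Divide the 40 µs among independent replicates, confirm the voltage as scaling factor times field times box height, and give a counting interval, since sodium events may be very few. If time remains, run that same model at 270 mV to see whether its ratio drops. Report the two values separately, and use the 90 mV one as your physiological estimate.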